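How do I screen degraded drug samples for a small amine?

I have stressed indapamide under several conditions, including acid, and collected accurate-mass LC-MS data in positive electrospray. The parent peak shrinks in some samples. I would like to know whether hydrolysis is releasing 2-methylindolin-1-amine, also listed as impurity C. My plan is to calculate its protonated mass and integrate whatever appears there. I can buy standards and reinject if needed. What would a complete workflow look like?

Look first at m/z 147.0917. This amine oxidises so readily that it can be detected mostly with two hydrogens missing, and a narrow window on the protonated molecule may look empty even when the compound is there.

1. Work out both targets. [M+H]⁺ is 149.1073, and subtracting 2.01565 from the unrounded value gives [M+H−2H]⁺ at 147.0917. Expect the heavier ion to offer only weak backing.

2. Plot them as separate chromatograms, beginning with ±0.003 Da and adapting that to your mass accuracy.

3. Run a newly prepared standard in full scan at low collision energy, then spike it into your matrix. Use the ion with the best repeatable signal-to-noise ratio. Close to the detection limit, accept that the lesser ion may vanish.

4. Assign peaks by retention time. Protonated 2-methylindol-1-amine, an oxidation product, is identical in formula to the 147 ion, so extra resolving power cannot help. Buy both standards if possible. If the two traces rise and fall together, oxidation probably happened after the column. A peak elsewhere suggests a different substance in the vial.

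5. Follow the ion ratio and response across concentrations, matrices and injection order, since the amount of oxidation can change.

6. If you find no amine, look for further oxidation products at [M+H−4H]⁺, 145.0760, where 3-methylcinnoline is one candidate. Also reinject in negative mode for the drug's other half, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. Compare the products with the parent lost, because hydrolysis can occur without leaving detectable amine.

Support for favouring 147 is limited to this compound on one instrument, and the gain in sensitivity is unknown, so your standard has the last word. Give both ions equal standing for untested relatives, and keep using [M+H]⁺ for indapamide itself.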